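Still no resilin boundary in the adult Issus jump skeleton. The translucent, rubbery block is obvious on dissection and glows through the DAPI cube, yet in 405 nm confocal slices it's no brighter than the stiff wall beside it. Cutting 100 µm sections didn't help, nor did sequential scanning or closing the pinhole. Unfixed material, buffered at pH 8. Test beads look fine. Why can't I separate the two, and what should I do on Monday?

Your 405 nm laser is very probably the wrong wavelength for this job. Resilin's cross-links absorb best around 320 nm at alkaline pH. A typical DAPI cube, exciting near 365 nm, catches the tail of that band, whereas 405 nm barely excites them and makes stiff cuticle fluoresce blue too. Thinner sections and a smaller pinhole can't restore that contrast, so stain the resilin.

On Monday, use your 100 µm sections:

- First photograph them through the DAPI cube, ideally with 340 to 380 nm excitation and emission around 420 to 470 nm. Fix the exposure and avoid saturation.
- Stain overnight in 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100, keeping some unstained.
- On Tuesday, image resilin at 488 nm, collecting 520 to 580 nm, and cuticle at 405 nm, collecting 410 to 465 nm. Suppress the cuticle's weaker 488 nm signal with the detector offset, guided by an unstained section.
- Segment resilin from the dye channel and assign the remaining blue to cuticle. The dye isn't specific to resilin, so check it against your UV photographs.

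If they disagree, use unstained sections:

- Try 405 nm wide-field excitation. If the boundary disappears, wavelength is the cause. If it survives, check your confocal detection band, since a broad one favours the wall.
- Repeat the UV image at about pH 2, then pH 8, letting the signal settle each time. Resilin should dim in acid and recover, while the wall changes much less. Subtracting aligned images helps outline it, though the block may shrink or swell.
- Add green and red autofluorescence images. Stiff cuticle is usually relatively stronger in these, so a blue to green ratio may help.

For three dimensions, stain a whole arch, dehydrate in ethanol and clear in methyl salicylate, checking that the stain survives. Alternatives are serial 30 to 50 µm sections under UV, with brightfield images for alignment, or a 355 nm confocal with a UV-compatible objective.

If the transition remains gradual, it may be real. Planthopper pleural arches are composites of resilin and stiff cuticle, so report an intensity profile across the junction instead of forcing a line.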